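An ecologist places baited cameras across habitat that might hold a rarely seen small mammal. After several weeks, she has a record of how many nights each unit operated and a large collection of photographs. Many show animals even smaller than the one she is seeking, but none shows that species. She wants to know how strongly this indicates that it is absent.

Most people would first point to the smaller animals as proof of sensitivity. However, a record requires an animal to be nearby, approach the station, trigger it and be identified. The nightly probability p is the product of those successive chances. Approach depends on the species, so p can be tiny while other animals, even relatives, appear constantly.

We must therefore measure p for this species and setup at occupied sites. With k independent events in T working trap-nights, and events rare, p ≈ k/T.

One trap-night fails with probability 1 − p, and n independent trap-nights all fail with probability (1 − p)^n. Detection thus has probability P = 1 − (1 − p)^n. Solving for a desired probability C gives n = ln(1 − C)/ln(1 − p), so a tenfold lower rate demands about tenfold more effort.

Recalculate using Poisson limits on k, remembering that patchiness and repeat visitors make P optimistic. If P is low, report it, call the survey inconclusive and choose a better method. Experience differs among labs, so check by alternating methods on occupied ground.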